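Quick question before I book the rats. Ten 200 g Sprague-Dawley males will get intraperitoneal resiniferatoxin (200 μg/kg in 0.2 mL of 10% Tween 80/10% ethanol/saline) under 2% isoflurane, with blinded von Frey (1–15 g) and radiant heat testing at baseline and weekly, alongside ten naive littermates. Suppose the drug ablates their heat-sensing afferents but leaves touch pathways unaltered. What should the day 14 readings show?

You should see much longer heat withdrawal latencies in the treated rats, with many reaching your cutoff, and von Frey thresholds about the same as their baselines and the naive group's. Resiniferatoxin removes the TRPV1-expressing afferents that detect noxious heat, and those won't have recovered in two weeks. Filament withdrawal relies mainly on other fibres, which you're supposing are unaltered, so I'd expect thresholds to stay near the top of your range.

Now, the naive rats get no solvent, injection or anaesthetic, so could those produce a difference? The injection contains 20 μL of ethanol, roughly 0.08 g/kg, which is a small dose cleared within hours. There's also 20 μL of Tween 80, which might irritate briefly, and the isoflurane wears off the same day. To matter, one of those would have to change hind paw sensitivity a fortnight after a single exposure, and that isn't plausible at these amounts. So on day 14, expect marked heat insensitivity from the drug, with normal touch responses.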